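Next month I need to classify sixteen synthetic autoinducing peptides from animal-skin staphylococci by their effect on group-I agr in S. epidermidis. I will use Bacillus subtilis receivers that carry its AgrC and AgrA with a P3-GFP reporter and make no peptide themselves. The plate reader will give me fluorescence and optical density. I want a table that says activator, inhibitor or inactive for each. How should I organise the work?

My first instinct is to give each well one peptide and see which ones glow. That would mislead me twice. Some native inhibitors activate this receiver by themselves, so I would list them as activators. Most inhibitors do nothing alone, so I would list those as inactive. Every peptide needs to face the cognate signal as well.

First, I will copy the established S. epidermidis setup intact, with its agr proteins, its P3 promoter, tryptic soy broth and 0.01% xylose. That combination gives a window above thirtyfold. I cannot assign the credit to any one part, so I won't start by swapping in our usual medium.

Second, I will measure the window myself, using uninduced cells, induced cells, and induced cells with S. epidermidis AIP-I. I will divide blank-corrected fluorescence by optical density, then take the ratio of the third condition to the second. Receivers can be cramped: the S. aureus version at 1% xylose manages only about twofold, with high background mainly due to basal AgrA activity. If mine is narrow, I will try less inducer first and recheck known inhibitors afterwards.

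Third, all sixteen peptides go in at 1 µM, once alone and once with 200 nM S. epidermidis AIP-I, in replicate. Each plate gets vehicle, AIP-I alone, and AIP-I with a known inhibitor. I will read at 24 hours.

Fourth, I will compare the single additions with vehicle and the mixtures with AIP-I alone. A rise alone with no suppression makes a candidate activator. Suppression with no rise makes an inhibitor. A peptide that does both may be a partial agonist in this reporter, so my table needs an extra category. One that does neither is inactive at this concentration.

Finally, the table is meant to describe S. epidermidis. I will put every candidate activator, and every peptide with both effects, through an S. epidermidis reporter before filling in its row.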